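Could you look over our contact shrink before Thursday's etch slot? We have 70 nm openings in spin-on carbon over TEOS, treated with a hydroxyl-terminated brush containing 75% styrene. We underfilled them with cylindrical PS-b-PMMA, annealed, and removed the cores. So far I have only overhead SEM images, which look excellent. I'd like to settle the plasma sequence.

Get a TEM cross section before Thursday, because those holes may end well above the oxide. Your brush can make the carbon prefer PS while the TEOS still prefers PMMA. In that combination, PMMA blocks spread across the floor and their PS partners pile up over them, cutting off the cylinder. The resulting plug can be tens of nanometers thick, and acetic acid won't dissolve it.

To check the cause, anneal lamellar PS-b-PMMA, 1.25 periods thick, on blanket carbon and TEOS, each with and without brush. With PS at the free surface, islands mean PS wetting and holes mean PMMA wetting. Bare oxide is your PMMA-wetting reference. Islands on brushed carbon together with holes on brushed TEOS predict a plug.

Begin the sequence with directional oxygen plasma. Its duration is the TEM residue thickness divided by the in-hole rate, plus overetch, provided the mask can withstand that. Follow with the fluorocarbon etch, strip, and inspect the oxide holes for opening and diameter. Even a thick plug can allow good transfer once cleared.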